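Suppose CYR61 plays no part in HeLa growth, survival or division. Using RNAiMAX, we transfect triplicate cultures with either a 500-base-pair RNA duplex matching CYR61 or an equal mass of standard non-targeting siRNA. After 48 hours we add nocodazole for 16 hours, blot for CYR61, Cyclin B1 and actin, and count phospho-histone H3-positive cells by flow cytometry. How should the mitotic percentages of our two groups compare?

We should expect a lower mitotic percentage with the 500-base-pair duplex, probably much lower, even though CYR61 has no role in division.

We might first wonder about accidental silencing of partly matching genes, but that would have to hit something needed for cycling, and the length of our duplex creates a far more predictable problem. HeLa cells treat double-stranded RNA longer than roughly 30 base pairs as a sign of viral infection. It activates PKR, which shuts down translation, and the OAS–RNase L pathway, which degrades RNA, while also triggering interferon signalling. Over 48 hours, many transfected cells will stop cycling or die. Our control siRNA, at about 21 base pairs, largely escapes these sensors, so matching the mass does not match the stress.

Nocodazole traps only cells that reach mitosis. In 16 hours, roughly half or more of our control cells should arrive there and become phospho-histone H3-positive, whereas far fewer of the cells given the long duplex will. Their Cyclin B1 should also be lower. CYR61 may fall as well, while long-lived actin looks fairly steady, so the blot could convincingly mimic a specific knockdown that blocks mitotic entry.

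To test CYR61 itself, we should use two or more independent short siRNAs against it, which should give about the same mitotic percentage as the control. An unrelated 500-base-pair duplex should reproduce the drop, identifying length as its cause.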